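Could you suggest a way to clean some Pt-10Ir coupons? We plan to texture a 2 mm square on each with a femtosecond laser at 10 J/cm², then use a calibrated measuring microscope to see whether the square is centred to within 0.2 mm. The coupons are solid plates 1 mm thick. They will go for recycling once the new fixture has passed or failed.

You needn't fear bending them during cleaning, since they are a millimetre thick. What gave me pause was cleaning a fine texture before inspecting it. Anything vigorous enough to shift debris can take frail parts of the specimen too, and these then seem never to have existed.

That may well happen to yours. At this fluence, one minute of ethanol sonication can remove pieces of texture as large as 5–10 µm. The surface still looks richly structured, but charge storage and capacitance drop, which is why working electrodes do better with a CO₂-snow jet.

But you are asking only where the square lies. Its outline will remain plain, and even a 10 µm chip at the border is a twentieth of your tolerance and won't move the patch. Sonicate for a minute in ethanol, dry the coupons and measure.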